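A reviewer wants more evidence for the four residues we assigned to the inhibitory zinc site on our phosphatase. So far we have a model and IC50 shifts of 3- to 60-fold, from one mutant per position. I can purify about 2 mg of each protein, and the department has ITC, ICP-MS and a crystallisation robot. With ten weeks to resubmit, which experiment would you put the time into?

I'd put the time into ITC on wild type and all four mutants, since it tests whether the IC50 shifts reflect lost binding and fits your deadline. If your phosphatase already crystallises, choose a zinc-soaked structure with anomalous data instead, because that identifies the ligands directly.

1. In week one, review the substitutions. If any introduced charge, bulk or a cysteine, make the alanine, since those changes can alter inhibition at positions that don't normally contact zinc. The threefold position is your weakest assignment.
2. Over weeks one to three, establish wild-type ITC, starting with 30 µM protein and 300 to 500 µM zinc. A small cell takes about 0.4 mg per run for a 40 kDa protein. Use matched HEPES buffer without EDTA, DTT or phosphate, and run a zinc-into-buffer blank. Put spare wild type into two crystal screens.
3. Use weeks four to eight for duplicate mutant titrations, checking folding by thermal shift and kinetics. That leaves two weeks to write.

If the heats are uninterpretable or the protein precipitates, switch to equilibrium dialysis with ICP-MS across several zinc concentrations. That is also the better first choice if catalytic metals would complicate the titration.

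Weaker binding supports a residue's involvement without proving coordination, so describe modest effects as possibly indirect. If an alanine behaves like wild type, leave that position unassigned and consider other candidates. Some sites tolerate losing a ligand, so check the contact in a zinc-bound structure if you get crystals.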